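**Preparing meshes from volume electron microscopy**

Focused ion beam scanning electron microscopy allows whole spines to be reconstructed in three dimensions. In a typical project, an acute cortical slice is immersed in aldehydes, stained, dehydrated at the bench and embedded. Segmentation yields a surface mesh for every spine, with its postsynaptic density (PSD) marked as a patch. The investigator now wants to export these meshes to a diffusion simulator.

Rescale the heads alone, starting from ×1.22 in diameter, or ×1.81 in volume, and preserve each PSD's measured area. Do not enlarge the necks with them. Heads can shrink during processing while PSDs hold their size, and finer imaging cannot undo that. Unscaled meshes may therefore nearly double concentration changes, whereas enlarging the entire mesh adds about half to PSD area.

Support for these factors is limited and varies by laboratory. Check heads and PSDs separately against high-pressure-frozen, freeze-substituted tissue from the same animals, particularly if you use heavy staining.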